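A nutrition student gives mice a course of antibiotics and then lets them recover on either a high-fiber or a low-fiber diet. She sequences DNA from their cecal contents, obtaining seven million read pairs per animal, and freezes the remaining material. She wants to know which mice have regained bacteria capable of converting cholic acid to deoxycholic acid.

Question 1. The usual approach accepts a pathway when most of its genes are detected, but here it can label mice without producers as recovered. Why?

Answer. Five genes, baiA, baiB, baiCD, baiF and baiH, belong to large enzyme families. Bacteria that survive antibiotics can plausibly supply matches to every one without having the pathway. Because the five share this weakness, their agreement offers little protection. Summing hits or using baiCD alone has the same flaw.

Question 2. How should she classify the animals?

Answer. She should anchor the decision on baiE. First she aligns reads to the eight Bai proteins alongside decoy homologs, drawing references from Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the uncultured Oscillospiraceae CAG:103 and UBA11811. Given that diversity, a starting definition of detection is two independent fragments matching at 80% identity across 30 residues.

She then examines a mouse-by-gene grid and discounts genes that stay common when the rest of the operon is missing. Mice with baiE and either baiG or baiI are positive, and should also show the widespread five. Mice with none of those three are negative. Other patterns are uncertain and need their alignments inspected. Where she must choose, she follows baiE, since production is possible without baiG or baiI.

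Question 3. What should she check before believing the calls?

Answer. Mouse producers may differ from her references, so doubtful negatives call for a wider panel. Just lowering the identity requirement risks counting distant baiE-like genes that belong to no complete operon.

She should also estimate fragment yield as read pairs × carrier abundance × gene length / genome length. A 500 bp gene in a 3.5 Mb genome at 0.1% abundance gives her about one fragment, below the detection rule.

Finally, the scheme comes from sparse human data. She should measure bile acids in some frozen samples, including baiE-only cases. Substantial deoxycholic acid supports a positive, whereas free cholic acid shows only deconjugation.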